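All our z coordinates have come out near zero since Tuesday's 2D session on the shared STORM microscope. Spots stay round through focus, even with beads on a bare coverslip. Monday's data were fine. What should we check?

Most likely the cylindrical lens was taken out for Tuesday's 2D session and never put back. Without astigmatism, spots have equal x and y widths, which the fitter reads as z near zero. Round spots on raw bead images put the problem in the optics.

1. Check that the lens slider or 3D module is fully engaged, and ask Tuesday's user what they changed. If it is motorized, reload Monday's hardware configuration.
2. If the lens is in, confirm that the light goes through it, since another port or a bypass may be selected.
3. If your system makes astigmatism with a deformable mirror, reload the 3D shape, as a 2D preset would remove it.

To confirm the fix, focus through 100 nm beads. They should stretch along one axis about 400 nm below focus and along the perpendicular axis above it. If they stay round, ask the facility manager to check that the lens is actually in its holder.

Then record a new calibration over roughly ±800 nm in 10 to 20 nm steps, because a reseated lens can shift or rotate. Data collected since Tuesday can be refitted as 2D, but reliable z will need reacquisition. A quick bead check at the start of each session will catch this next time.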